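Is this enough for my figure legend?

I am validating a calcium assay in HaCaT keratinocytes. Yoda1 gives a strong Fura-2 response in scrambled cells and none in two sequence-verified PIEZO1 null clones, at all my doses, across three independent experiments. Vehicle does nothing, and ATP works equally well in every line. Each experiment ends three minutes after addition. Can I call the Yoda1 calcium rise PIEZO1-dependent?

Yes. Trouble arises when a lost calcium response is used to explain changes after hours or days of Yoda1, which may involve other routes. Those changes often disappear with PIEZO1 too, but results vary between labs, so each needs checking, with null clones for any residual.

Your experiment ends at three minutes, and your claim concerns the very response you measured in validated nulls. ATP shows that they can still signal. Plot the traces, compare vehicle-corrected peaks as usual, and write that the Yoda1-evoked calcium rise requires PIEZO1 at the doses tested.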